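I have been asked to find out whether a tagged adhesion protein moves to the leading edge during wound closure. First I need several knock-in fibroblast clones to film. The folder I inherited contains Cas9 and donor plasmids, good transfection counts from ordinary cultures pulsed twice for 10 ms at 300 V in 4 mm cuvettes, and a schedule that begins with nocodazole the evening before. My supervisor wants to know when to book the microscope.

A date based on those counts would promise clones I might never get, because overnight nocodazole can leave most fibroblasts unable to survive 300 V. If I keep the arrest, I will limit it to 15 hours and start at 250 V, where most should live. Since pretreatment adds little knock-in, I would rather pulse untreated cells normally with 70 µg/ml nocodazole in the cuvette. The possible fourfold gain is apparent knock-in in one reporter system, and labs disagree. Before booking, I will check survival and junction-confirmed insertion against DMSO alone.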